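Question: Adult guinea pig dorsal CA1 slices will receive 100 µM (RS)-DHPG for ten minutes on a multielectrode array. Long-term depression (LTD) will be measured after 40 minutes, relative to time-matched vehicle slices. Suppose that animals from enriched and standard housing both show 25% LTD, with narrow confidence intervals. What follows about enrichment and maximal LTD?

Model answer: Recording rundown might imitate depression, but the time-matched controls account for it.

The weakness is that agreement at one dose is being asked to show agreement at the plateau. Curves can meet partway up and finish at different heights, as when greater capacity accompanies lower sensitivity.

These slices may well be only partway up. In adult rat CA1, this dose produces about half the attainable LTD, with EC50s near 120 µM dorsally and 70 µM ventrally. Nobody knows why so much is needed, and guinea pigs require their own test. If they are similar, 25% understates the maximum, and a real housing effect could be missed.

We can conclude only that the groups respond alike at 100 µM. To compare maxima, run vehicle and half-log steps from 10 µM to 1 mM, the level that dorsal rat tissue needs, using a fresh slice each time. Include 3 mM, which should add little if the plateau has been reached, and verify that blocking mGlu1 and mGlu5 together prevents the high-dose depression.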